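A virologist would naturally assume that a detergent which inactivates free hantavirus will also make infected cells safe to handle. Yet without heat, the harsh detergent SDS can leave those cells infectious. Possibly the viscous cell contents shield the virus, or there is too little detergent to go round.

Parasitologists meet a similar surprise. Heartworm larvae reared in culture are paralysed by drug concentrations that larvae from animals withstand, probably because culture stunts them. The mechanisms need not be related, but each convenient laboratory version is easier to harm than the thing it represents.

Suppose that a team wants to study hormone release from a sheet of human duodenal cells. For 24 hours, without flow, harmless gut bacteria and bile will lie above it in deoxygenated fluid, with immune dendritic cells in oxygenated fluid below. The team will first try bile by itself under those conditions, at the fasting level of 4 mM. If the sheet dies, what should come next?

That preliminary well is another convenient stand-in, corresponding to the free virus or the cultured larva. Trusting it would mean cutting the bile, which may let the bacteria overgrow, or giving up on a serviceable model.

There is also a twist that neither comparison foretells. The bacteria alone can break the sheet too, so testing them separately would only deepen the discouragement. Yet bile and bacteria together can leave it alive and sealed. Why is unknown, and the evidence is narrow enough that each donor and bacterial community needs checking.

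The next step is to assemble everything. Try 0, 2, 4 and 8 mM conjugated bile salts, mixed 4:1 with the lipid phosphatidylcholine, with and without bacteria. Measure cell death and dye leakage against equally deoxygenated wells containing neither. Then choose the dose nearest 4 mM at which the complete culture passes, even if both ingredients fail on their own.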